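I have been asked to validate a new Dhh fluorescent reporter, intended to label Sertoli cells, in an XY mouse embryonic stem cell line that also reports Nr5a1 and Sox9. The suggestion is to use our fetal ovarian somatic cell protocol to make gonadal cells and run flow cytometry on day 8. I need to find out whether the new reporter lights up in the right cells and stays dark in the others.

I can only judge this reporter if the dish contains the cells it is meant to label. With the protocol as written, it will contain almost none. XY cells turn female-like under these conditions, with plenty of Foxl2 and only partial Amh induction, so I could end up discarding a perfectly good reporter. Turning up FGF9 is tempting, but it has no notable effect.

What changes the outcome is IWR1, a WNT inhibitor, added partway through. I will order that exact compound, since it is an open question whether other WNT inhibitors would do.

1. I will call aggregation of the epiblast-like cells day 0 and keep to the ovarian protocol until day 4. The first two days still get 14 μM CHIR99021, because Nr5a1 induction needs that WNT activation.
2. I will use 10% KnockOut Serum Replacement. Its advantage over 15% is only anecdotal, so either is acceptable.
3. On day 4, all wells will get BMP4 at 20 ng/mL and FGF9 at 2 ng/mL. Half will also get 20 μM IWR1, and half will get vehicle.
4. On day 8, I will count Nr5a1-high, Sox9-high cells and measure Amh and Foxl2 in the Nr5a1-positive population. I want more double-positive cells, more Amh and less Foxl2 than with vehicle. Counting is insufficient by itself, as a Pax8-positive relative carries both markers too.
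5. I will sort the PDGFRα-negative, double-high cells out of the mixture and compare the new fluorescence with endogenous Dhh, which rises with IWR1.

Cells made like this can carry germ cells to the haploid stage in cultured testes, but that has been shown for one reporter line, so I will claim only marker expression for ours.

If Amh and Foxl2 do not move, I will check Nr5a1 induction and the IWR1 dose before blaming the construct. If they do, I will use those cultures to judge the reporter.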